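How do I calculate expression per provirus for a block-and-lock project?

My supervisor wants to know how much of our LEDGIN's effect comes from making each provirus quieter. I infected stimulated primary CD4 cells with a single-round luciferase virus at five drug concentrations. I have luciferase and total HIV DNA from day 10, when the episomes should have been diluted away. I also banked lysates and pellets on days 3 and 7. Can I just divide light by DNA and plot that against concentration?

Best answer:

The usual approach is to divide by late DNA, but that denominator reflects both integration and ten days of competition between cells. Cells expressing viral genes appear to be outgrown, even with single-round reporters. Your vehicle culture can therefore lose proviruses per cell while silenced cultures keep theirs. This can flatten or invert the integration curve within a week, and your quotient would describe only the survivors. Running an integration-specific assay on day 10 DNA would not fix that.

Your banked samples let you do it properly.

1. Run nested Alu-LTR qPCR on the day 3 pellets, normalized to a single-copy gene. Total DNA would include unintegrated forms. Call the copies per cell I(d,t), for dose d and day t.
2. Fit the integration curve to F(d) = I(d,3)/I(0,3).
3. Normalize day 3 luciferase to protein and then to vehicle. Divide it by F(d) to get the relative expression per provirus that your supervisor wants.
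4. Assay the day 7 pellets from the same cultures, and calculate retention as R(d) = I(d,7)/I(d,3). The later harvest inflates apparent residual integration by R(d)/R(0). If that factor rises with dose, report late DNA as persisting proviruses. If retention is similar across doses, a late harvest is acceptable.
5. Include raltegravir in your next run, at matched multiples of each drug's IC50, to show the effect of reduced integration alone. If late DNA falls with raltegravir but stays flat or rises with your LEDGIN, selection is likelier than leftover episomes. High raltegravir doses can also leave quiet, stable proviruses.

Normal cell counts do not exclude this bias. Retargeting may alter Alu-LTR detection, although that should largely cancel in R(d). The evidence comes from few donors and outgrowth is inferred, so check retention in each of yours. Add days 2 and 4 if precision matters, since day 3 may not be free of selection.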